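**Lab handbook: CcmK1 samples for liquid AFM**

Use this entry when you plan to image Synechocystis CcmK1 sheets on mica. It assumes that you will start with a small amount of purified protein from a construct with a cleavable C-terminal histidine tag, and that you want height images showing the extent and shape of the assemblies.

1. **Leave the tag attached.** It helps anchor the protein. Cleavage raises the amount needed about eightfold and makes magnesium necessary.
2. **Dilute into magnesium-free 10 mM phosphate or MES, 300 mM NaCl, pH 6.5.** These buffers support extended mosaics, and mild acidity improves deposition.
3. **Adsorb 50–100 ng in 2 μL for 15–30 minutes.** Image unfixed, because glutaraldehyde reduces coverage.
4. **Record the preparation.** Tagged protein gives dishes and cleaved protein gives flat sheets, with neither proven native. State the construct, load and buffer beside every shape you report.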